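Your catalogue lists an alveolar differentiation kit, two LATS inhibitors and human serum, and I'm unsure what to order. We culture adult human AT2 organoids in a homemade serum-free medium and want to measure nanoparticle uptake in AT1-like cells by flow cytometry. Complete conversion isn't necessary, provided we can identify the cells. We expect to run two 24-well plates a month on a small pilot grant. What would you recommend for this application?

I'd order one LATS inhibitor, choosing TRULI (also sold as LATS-IN-1) if it is one of the two, and add it to your complete expansion medium. It induces AT1 markers by activating YAP/TAZ, is cheap per well and keeps your medium serum-free, which matters because serum proteins coat nanoparticles and change their uptake. At 0.5 mL per well and three feeds, your two plates need about 0.25 mg a month, so 5 mg will cover the pilot.

For a first run:

1. Grow the organoids for about 10 days. Keep CHIR99021, growth factors and the usual inhibitors in throughout. AGER induction doesn't require withdrawing them, and doing so during LATS inhibition can leave adult organoids compact, vacuolated and hard to dissociate alive. Formulations may differ, so check live AGER-positive yield in yours, especially if it uses EGF instead of heregulin-1.
2. Add 10 µM TRULI from frozen aliquots of a 10 mM DMSO stock, feeding every two days for about a week. Include DMSO controls and expect a mixed population, with most AT1-like cells still transitional.
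3. Expose the cells to particles, wash well and dissociate with TrypLE or Accutase at 37°C. Pipette and inspect every four minutes until most cells are single, which can take up to 30 minutes in TrypLE. Check that AGER staining survives the digestion.
4. Stain for surface AGER (RAGE) and HTII-280, with a viability dye. Gate AGER-positive, HTII-280-negative cells as AT1-like, and use the remaining AT2 cells as an internal comparison.

If your other option is TDI-011536, it is more potent and a reasonable substitute, but titrate it from about 0.3 to 3 µM. Human serum at 10% is the fallback if induction is poor, although lots vary and you should wash it out before dosing. The kit is worth its price mainly if you want a ready-made protocol with less optimisation, and it may need its matching expansion medium.

Plan particle delivery early, because matrix traps particles and the apical surface usually faces the organoid lumen. For inhalation questions, I'd differentiate the cells as a monolayer on thinly coated wells and dose from above. Include a 4°C exposure to estimate surface binding and a particle-free control for each condition, since autofluorescence can change with differentiation.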